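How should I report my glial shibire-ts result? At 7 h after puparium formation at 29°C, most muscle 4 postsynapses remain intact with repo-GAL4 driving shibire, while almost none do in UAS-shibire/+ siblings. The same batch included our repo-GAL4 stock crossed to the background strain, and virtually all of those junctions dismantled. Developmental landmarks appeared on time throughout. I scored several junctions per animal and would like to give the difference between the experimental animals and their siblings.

That difference is a sound measure here. A sibling comparison becomes misleading when the driver stock arrests dismantling on its own, as repo-GAL4 sometimes does, because the driver's effect then gets credited to shibire. Your outcrossed driver animals dismantled their junctions under the same conditions, so you can proceed without backcrossing or further correction.

Subtract the sibling proportion of arrested junctions from the experimental proportion. Junctions from one prepupa are not independent, so resample whole animals within each genotype, recalculate the difference a few thousand times, and take the 2.5th and 97.5th percentiles as a 95% interval. Plot all three genotypes and state the numbers of animals and junctions. With both controls near zero, it hardly matters which one you subtract. If you also scored HRP, present that presynaptic outcome separately.

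You can write that expressing shibire-ts in glia impairs postsynaptic dismantling without an evident general delay. Agreement from an independent glial driver would strengthen the claim. The result does not tell you what fraction of dismantling glia carry out or whether they engulf anything.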